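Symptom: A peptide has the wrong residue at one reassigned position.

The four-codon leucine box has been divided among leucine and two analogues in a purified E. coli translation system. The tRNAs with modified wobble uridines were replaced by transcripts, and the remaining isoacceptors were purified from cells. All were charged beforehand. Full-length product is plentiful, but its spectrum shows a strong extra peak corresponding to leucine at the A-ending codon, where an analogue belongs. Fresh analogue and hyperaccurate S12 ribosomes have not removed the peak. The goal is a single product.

Likely cause: A native tRNA is outcompeting the correctly paired transcript. Replacing only the broad wobble readers leaves the contest uneven, probably because the remaining natives' modifications improve their interactions with EF-Tu and the ribosome. Hyperaccurate ribosomes help only partly. At the third codon position they reject G:A pairs (anticodon base first), but still admit C:A, so the native reader of the G-ending codon can invade the A-ending one.

Remedy: Replace every competing isoacceptor with a transcript, including those that read their own codons well. Keep the hyperaccurate ribosomes, since transcripts can still take one another's codons on ordinary ones. Then measure the competition.

1. Charge each tRNA separately with a different leucine isotopologue.
2. Pool them. Derivatize a sample, digest it with nuclease P1 and confirm by mass spectrometry that the charged species are equally abundant.
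3. Translate one reporter per codon for 30 minutes at 37 °C with about 5 µM of each tRNA. Omit free leucine and its synthetase to prevent recharging.
4. Subtract natural isotope overlap for peptides within four daltons of each other. Divide each corrected intensity by the sum for all competitors to obtain that tRNA's share.
5. Assign each codon to its dominant reader, and check the product mass from a template combining those codons.
6. Recheck fidelity with the analogues attached, since they can shift the balance. Start near 10–15 µM per tRNA and raise any that loses its codon toward 30 µM. Allow for yields as low as about a quarter of canonical translation.

If mixtures persist: Some codons may not split cleanly. Unmodified wobble uridine can read a G-ending codon that lacks a good competitor, and engineered anticodons can be promiscuous. The evidence covers only leucine and valine in vitro and is thin for mixed sets, so repeat these steps for any other mixture or ratio.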